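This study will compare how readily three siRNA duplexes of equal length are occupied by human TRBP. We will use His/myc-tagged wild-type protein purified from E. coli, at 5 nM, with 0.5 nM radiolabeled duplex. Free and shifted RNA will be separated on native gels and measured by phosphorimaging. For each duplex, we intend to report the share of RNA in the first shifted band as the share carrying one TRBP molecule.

Band assignment comes first. A lone shifted band is misleading when TRBP carries K80A/K81A or K210A/K211A, since those proteins form complexes that enlarge with concentration and need sizing by gel filtration. Even wild type appears to load two proteins per siRNA at high concentration. Our reactions, however, contain only wild type at 5 nM, where the first binding step adds a monomer. The ordinary 1:1 assignment holds, and the analysis will proceed as follows.

1. We will prepare all reactions in a replicate from one protein dilution, keeping buffer, temperature and incubation time identical. Each duplex will also have a reaction without protein.

2. We will load the three duplexes and their controls on the same native gel, so that differences between runs cannot pass for differences between RNAs.

3. We will image within the detector's linear range and subtract local background. The protein-free lanes will locate the unbound duplexes, and the first discrete band above each will be scored as one TRBP on one siRNA.

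4. We will calculate the singly occupied fraction as the signal in that band divided by the total RNA signal in its lane. Any signal elsewhere in the lane will count toward the total only.

5. We will repeat the experiment with three independently prepared sets of reactions, and show the individual values with their mean and standard deviation.

6. We will calculate differences between duplexes within each gel, then summarize those differences across replicates with confidence intervals. Duplexes that cannot be distinguished will share a rank.

The gels supply everything this comparison requires, so no column runs are scheduled. The final table will list each duplex with its fraction in the 1:1 complex at 5 nM TRBP.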